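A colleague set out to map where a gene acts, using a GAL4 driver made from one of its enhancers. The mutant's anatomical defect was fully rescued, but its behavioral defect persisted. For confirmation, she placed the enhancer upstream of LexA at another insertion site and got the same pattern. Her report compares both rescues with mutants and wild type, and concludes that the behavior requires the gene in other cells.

The conclusion is premature, because the confirmation reused the enhancer fragment. Such a fragment can disturb behavior even in normal animals, concealing rescue while anatomy recovers completely. How often this happens is unknown, but it is easy to check.

She should score behavior with each driver alone in nonmutants, at the rescue copy number, against background-matched controls. She should then repeat the rescue without the fragment, using an unrelated driver that is harmless alone and overlaps the candidate cells. Other cells become a good explanation when drivers that leave behavior intact still fail to rescue it.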